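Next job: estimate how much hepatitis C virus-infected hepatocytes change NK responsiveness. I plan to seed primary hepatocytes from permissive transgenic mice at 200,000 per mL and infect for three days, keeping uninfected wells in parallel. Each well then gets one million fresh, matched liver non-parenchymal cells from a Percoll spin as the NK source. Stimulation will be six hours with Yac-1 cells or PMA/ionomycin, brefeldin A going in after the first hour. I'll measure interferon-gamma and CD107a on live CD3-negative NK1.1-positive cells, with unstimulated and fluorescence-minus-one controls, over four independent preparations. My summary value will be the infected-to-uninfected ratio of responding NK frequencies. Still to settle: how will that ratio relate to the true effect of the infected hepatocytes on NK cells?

The ratio should estimate the net effect of infected hepatocytes on NK responsiveness in this culture. A value of 0.6, for example, would mean 40% fewer NK cells responding.

NK cells are a minority of the preparation, so could monocytes, dendritic cells or other lymphocytes create the difference? Both arms receive the same cell suspension, so their baseline influence is shared. To shift the ratio, they would have to react to the infected culture, and that would still be an effect of infection, relayed through cells that also surround NK cells in the liver. Brefeldin A also blocks most cytokine secretion for five of the six hours. Sorted NK cells would be needed only for a separate claim that the hepatocytes act directly.

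The straightforward reading holds. I will subtract each arm's unstimulated frequency, calculate ratios within each preparation for each marker and stimulus, and report the geometric mean of the four with a 95% confidence interval. Yac-1 will report receptor-triggered responsiveness, and PMA/ionomycin will report capacity downstream of the receptors.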